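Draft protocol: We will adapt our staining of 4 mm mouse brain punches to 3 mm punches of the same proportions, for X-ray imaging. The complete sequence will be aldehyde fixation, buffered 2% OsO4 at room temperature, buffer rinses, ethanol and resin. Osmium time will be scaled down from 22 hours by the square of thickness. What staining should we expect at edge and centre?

Comments: Rescaling a soak can mislead when the solution removes stain, because the exterior loses it while the interior awaits treatment. A separate ferrocyanide bath can do this to osmium, and so needs independent timing.

This sequence, however, contains no ferrocyanide. The only step being scaled deposits osmium, whose penetration roughly follows the square law. Expect stain to reach the centre, with no washed-out rim. Proceed as drafted:

1. Calculate 22 × (3/4)², which is about 12.4 hours.
2. Stain for about that long in buffered 2% OsO4 at room temperature.
3. Rinse, dehydrate, embed and scan as usual.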